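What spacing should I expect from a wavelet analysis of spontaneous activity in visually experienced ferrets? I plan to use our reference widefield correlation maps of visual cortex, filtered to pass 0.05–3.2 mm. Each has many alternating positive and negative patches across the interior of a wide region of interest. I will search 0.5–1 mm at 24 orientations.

Filtering can manufacture ripples, but your passband is too broad for that to be the worry. It is also fair to ask what an estimator that always returns an answer will be locking onto. Given a broad plateau of correlation, wavelets still report a column-like value, apparently taken from the rim of the analysed region. For the rim to dominate, though, the interior must offer little that repeats. Yours holds many clear cycles, which is just where this method works.

Expect roughly 0.8 mm, with some variation among ferrets. Run the search as planned in 0.005 mm steps, average the best local wavelengths within each animal, and report those averages as column spacing.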